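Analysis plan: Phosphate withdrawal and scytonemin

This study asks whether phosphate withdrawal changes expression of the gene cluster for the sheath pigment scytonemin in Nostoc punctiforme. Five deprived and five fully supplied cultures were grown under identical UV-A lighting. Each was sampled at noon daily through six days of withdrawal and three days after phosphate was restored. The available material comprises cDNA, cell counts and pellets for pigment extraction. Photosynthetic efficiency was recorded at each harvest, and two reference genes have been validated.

Targets. Every cluster gene will receive its own qPCR assay and a functional label. Using scyA alone would be cheaper, but genes transcribed together can respond differently, so it could miss or misstate the response. How common this is remains poorly known, and we will check it here.

Estimates. After confirming near-perfect efficiency, we will define ΔCq as target Cq less the reference mean. Supplied ΔCq less deprived ΔCq gives the log2 fold change. Each gene's daily estimates and 95% intervals will be displayed with scytonemin per cell and photosynthetic efficiency, allowing roughly a day's delay.

Agreement. A mixed model of ΔCq will include gene, treatment, day and all interactions, with culture and RNA sample as random effects. The gene-by-treatment and three-way terms will test divergence. We will verify it using between-gene Cq differences and second amplicons.

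Conclusions. A cluster-level statement will require concordant genes. Failing that, we will present them separately and identify those that parallel the pigment. We will conclude that there is no effect only if all intervals lie within our chosen margin of ±0.5 log2 units. Any gene whose assay fails will be listed as unknown.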